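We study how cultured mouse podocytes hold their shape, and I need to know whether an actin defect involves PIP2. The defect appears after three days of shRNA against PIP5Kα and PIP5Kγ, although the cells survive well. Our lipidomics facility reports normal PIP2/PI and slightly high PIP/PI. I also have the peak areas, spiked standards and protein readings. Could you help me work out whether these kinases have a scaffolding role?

Most people would first test PIP2/PI between groups and take a tight match as proof of normal PIP2. However, that ratio also stays level when both lipids decline together. Depleting these two kinases can reduce PI without killing cells, which would lift PIP/PI too. Whether podocytes respond this way needs checking.

Calculate PI over its spiked standard for equally seeded cultures, paired by experiment, and consult protein to judge whether you simply harvested fewer cells. Trust the ratios only if the confidence interval excludes a PI shift large enough to change your interpretation.

Failing that, express each lipid against its standard and protein, and find the coefficient of variation (CV) among controls. You need roughly 16 × (CV/d)² cultures per group to detect a fractional change d with 80% power. If that is beyond reach, call the PIP2 change undetermined.

Then titrate a pan-PIP5K inhibitor for about half an hour, verify steady PI, and repeat with a second compound. The present ratios alone support neither scaffolding nor compensation.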